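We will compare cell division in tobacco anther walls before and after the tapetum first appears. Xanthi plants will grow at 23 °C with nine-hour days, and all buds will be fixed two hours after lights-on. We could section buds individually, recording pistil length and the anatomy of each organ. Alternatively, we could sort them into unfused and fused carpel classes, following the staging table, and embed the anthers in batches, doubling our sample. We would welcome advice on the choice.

A daily rhythm in mitosis might ordinarily confound these counts, but the fixed harvest hour takes care of it. What matters more is that batching draws the line between "before" and "after" using a structure other than the one under study. Tables make such landmarks look synchronous, but a gradual change can finish long after the event listed beside it. The line then falls in the wrong place, and a larger sample only makes the wrong comparison more precise.

In this design, carpel fusion would stand in for the arrival of the tapetum. The unfused batch would contain many anthers that already have one, diluting any change in division at its onset. You might report that there is no change, and with the anthers detached and pooled, you could not trace them back to their pistils.

I recommend individual sectioning. In Xanthi under this regime, the inner tapetum appears about two days ahead of fusion, so open carpels do not define an anther stage. Expect it at a pistil length near 0.6 mm, and expect the tips still to be apart near 0.9 mm. The outer tapetum seems to accompany fusion at about 1.3 mm, though evidence for that figure is thin. Sample from well below 0.6 mm to beyond 1.3 mm, measuring pistils in sections. Score fusion and each tapetal layer separately, plot division frequency against pistil length, and assign "before" and "after" from the anthers themselves.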